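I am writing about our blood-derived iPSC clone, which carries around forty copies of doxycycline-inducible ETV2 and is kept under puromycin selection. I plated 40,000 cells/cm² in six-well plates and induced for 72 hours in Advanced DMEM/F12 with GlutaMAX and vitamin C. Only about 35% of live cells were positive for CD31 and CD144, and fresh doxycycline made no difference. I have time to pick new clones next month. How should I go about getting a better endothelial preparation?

Labeling this clone as silenced could make you discard a good line and get the same result with its replacement. Your medium is essentially LaSR, in which even a capable clone may reach only about one-third purity. Advanced DMEM/F12 comes with insulin, and insulin works against purity during induction. It cannot be the whole explanation, however, because mTeSR also contains it and tends to do considerably better.

Keep the clone and seed Matrigel wells at 100,000, 200,000 and 300,000 cells/cm² in mTeSR with ROCK inhibitor. When they are almost confluent the following morning, make the essential change: use ordinary DMEM/F12 with 1 µg/mL doxycycline as the sole additive. Because the benefit has been inconsistent across laboratories, run matching wells in your present medium.

After 72 hours, count and stain, looking for uniform cobblestones and upward of 90% double-positive cells. Lower counts are normal. Make them up by replating on collagen IV in human endothelial serum-free medium plus 2% B-27 and 20 ng/mL FGF2. Investigate silencing only if purity stays poor.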